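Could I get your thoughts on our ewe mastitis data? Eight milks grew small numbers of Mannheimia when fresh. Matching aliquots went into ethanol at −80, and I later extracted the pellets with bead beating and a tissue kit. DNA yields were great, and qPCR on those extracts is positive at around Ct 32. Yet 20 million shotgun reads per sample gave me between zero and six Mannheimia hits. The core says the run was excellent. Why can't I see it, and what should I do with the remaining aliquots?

Your reads are almost certainly being spent on sheep. Mastitic milk is full of neutrophils, each carrying about 2,000 times as much DNA as a bacterium, so great yields mostly mean host DNA. Ct 32 fits a handful of reads, which alone cannot confirm detection.

1. Map the existing reads to sheep, expecting around 99% or more. Also check that your database includes M. haemolytica, M. glucosida and M. ruminalis.
2. Try HostZERO depletion, which can remove host DNA while retaining bacterial DNA even in ethanol-preserved milk. Pellet the equivalent of 1 mL of milk at 16,000 g, remove all the ethanol, resuspend in 200 µL of PBS and deplete before bead beating. Mannheimia losses are possible, so first split two aliquots, with and without depletion, alongside negative milk and kit blanks. Continue if Mannheimia reads per million rise and clearly exceed the controls.
3. If you only need detection, culture plus qPCR with clean extraction blanks already answers it. For community composition, try 16S on the existing extracts.
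4. For strains or resistance genes, sequence any saved isolates to about 50-fold coverage. Otherwise, use targeted PCR or hybridization capture, accepting partial genomes.
5. If HostZERO fails, pilot methylation-based depletion, such as NEBNext Microbiome, on two extracts, comparing sheep and Mannheimia qPCR before and after. It needs long DNA, so you may need a gentler extraction, and even tenfold enrichment leaves very few reads.

Leave the other aliquots frozen until the pilot is back. For future cases, bank isolates and deplete host DNA before extraction.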